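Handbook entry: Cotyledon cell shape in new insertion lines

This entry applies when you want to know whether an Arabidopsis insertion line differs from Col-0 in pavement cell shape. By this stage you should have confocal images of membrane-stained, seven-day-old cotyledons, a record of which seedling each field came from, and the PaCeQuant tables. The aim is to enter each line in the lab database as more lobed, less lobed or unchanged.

Before entering "unchanged", check the result against cells that the software did not choose. PaCeQuant can miss large, highly lobed cells, and losing them makes a more-lobed line resemble Col-0. Shared settings and extra images leave that bias in place.

1. Overlay the outlines on the raw images. For each genotype, count complete, in-focus cells that were missed or split, and note their shapes. The tables cannot show what they omit.
2. Draw a diagonal across each field and, blind to genotype, outline every complete, in-focus cell touching it in ImageJ. This step matters most, because difficult cells now enter the sample. Aim for 60 to 100 or more cells from at least 7 plants per genotype, in each of two or three replicates.
3. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally fall as lobing increases.
4. Compare the two methods within each genotype, especially at large areas and low circularities, where losses would show. Diagonals favor big cells too, so also compare detected with missed cells among your tracings. Different values for the same cell indicate an outlining difference.
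5. Estimate the difference from Col-0 by each method, using plants as replicates because cells on one plant are not independent. If detection depends on shape or the estimates disagree, record the semi-manual values.
6. Enter "unchanged" only if the traced sample's confidence interval excludes a meaningful effect. Label automated lobe counts, lobe widths and principal component plots as describing detected cells only.

The automated tables should suffice if nearly all eligible cells are correctly outlined and the methods agree across all shapes. Evidence for this bias is limited to membrane-stained Arabidopsis, and its cause was judged by eye, so repeat the check when you change stain or software version.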